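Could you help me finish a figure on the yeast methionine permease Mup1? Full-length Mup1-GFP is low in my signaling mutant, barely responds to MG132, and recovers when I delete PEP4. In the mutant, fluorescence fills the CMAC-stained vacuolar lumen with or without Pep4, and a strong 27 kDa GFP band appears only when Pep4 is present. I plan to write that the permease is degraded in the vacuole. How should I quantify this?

GFP resists vacuolar proteases, so a fusion digested in the vacuole leaves its tag behind as evidence of where it went. That evidence matters because PEP4 deletion can also restore a protein that shows no sign of entering the organelle, perhaps through altered nutrient signaling. The concern arises when abundance is the only readout or the recovered protein is cytoplasmic. Your permease visibly reaches the lumen and releases GFP in a Pep4-dependent way, so the standard reading holds.

Go ahead with ordinary quantification. Using unsaturated blots from independent cultures, normalize full-length Mup1-GFP to total protein for wild type, the mutant, pep4Δ and the double mutant. For each lane, also calculate free GFP / (free GFP + full-length fusion). Increased vacuolar turnover should raise this fraction in the mutant, and removing Pep4 should lower it.

Place the CMAC images beside the blot, and show enough of the membrane to include both bands. You can then state that Mup1 is delivered to the vacuole in your mutant and degraded there in a Pep4-dependent manner.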